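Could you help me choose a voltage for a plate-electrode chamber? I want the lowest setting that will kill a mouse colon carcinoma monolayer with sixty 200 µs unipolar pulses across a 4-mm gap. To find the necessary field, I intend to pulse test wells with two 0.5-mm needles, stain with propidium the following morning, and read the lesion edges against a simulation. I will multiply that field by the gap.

Your chamber voltage inherits any calibration error. Thin cathodes bubble under these trains, and lesions can contract after their 2–4 hour peak, pushing your calculated setting upward.

1. Substitute a 1.2-mm cathode, 2.2 mm from the anode between centers, and resimulate.
2. Stain at three hours and multiply the border field, in V/cm, by 0.4 cm.
3. Since labs get differing results, look for bubbles and stain spare wells at 24 hours.

If those lesions are smaller, early staining might include living cells. Confirm death with another assay, then use the early value.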